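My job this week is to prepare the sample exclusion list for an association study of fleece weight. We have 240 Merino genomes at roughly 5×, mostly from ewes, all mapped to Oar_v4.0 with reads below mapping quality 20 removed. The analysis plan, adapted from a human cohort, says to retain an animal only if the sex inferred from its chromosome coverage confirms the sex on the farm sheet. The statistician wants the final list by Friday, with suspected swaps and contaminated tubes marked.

The routine choice would be to require an X-to-autosome confidence interval above 0.80 for females or below 0.60 for males, but that would throw out most of our perfectly good ewes. On this assembly I should expect females around 0.74 and males around 0.42. The shortfall may come from incomplete assembly, though that is unproven. It persists in well-covered modern DNA, so resequencing would not rescue them.

I therefore need to settle the cutoffs before excluding anyone.

1. I'll compute reads per base for each chromosome and divide the X result by each of the 26 autosomal results. Rx is the average, and SE is the standard deviation of the 26 ratios over √26.
2. I'll plot all 240 Rx values without the farm labels and look for two distinct modes, expecting the ram mode to be small.
3. I'll locate the groups with k-means, using k = 2, and check that it has found the visible gap instead of cutting the large ewe group in half. The upper mean should be close to double the lower.
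4. I'll set two cutoffs inside that gap. My starting rule is XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50, with no call otherwise.
5. Then I'll bring in the farm sheet. The starting values come from one pipeline and haven't been independently validated, so broad agreement with our records is a check I need.

Only then can I write the list. An animal confidently called opposite to its record is a possible swap or clerical error. One lying outside both clusters gets investigated for a mixture or an unusual karyotype. A recorded ewe with a tight interval near 0.74 stays in, since that value alone says nothing about contamination. I'll send the statistician the amended rule with the list.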